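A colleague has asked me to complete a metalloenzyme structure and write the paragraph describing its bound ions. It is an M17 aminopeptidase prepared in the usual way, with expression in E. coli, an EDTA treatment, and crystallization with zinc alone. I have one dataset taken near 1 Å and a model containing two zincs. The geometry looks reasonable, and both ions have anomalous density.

What would look different if these were manganese ions carried over from the cells? Hardly anything would. Five missing electrons can disappear into occupancy, restraints can conceal an extra 0.1 Å of bond length, and the anomalous density would still be there. Such carryover can withstand both EDTA and added zinc, though its frequency isn't established.

I therefore need a measurement on which the two disagree. Zinc's absorption edge at 1.283 Å provides one. Moving from 0.98 to 1.305 Å should multiply a zinc peak by about 0.2 and a manganese peak by about 1.6. I'll request both wavelengths on a single crystal, preserve the Friedel differences, and make maps with common phases and a common cutoff, checked against sulfur.

I also want fluorescence after back-soaking, because a growing peak could equally be iron, cobalt, nickel, or copper. Emission at 5.90 keV would point to manganese. Final refinement waits for those answers.

If more data are impossible, I'll compare the metal peaks with sulfur's, ask for elemental analysis, and describe the ions as provisionally assigned.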